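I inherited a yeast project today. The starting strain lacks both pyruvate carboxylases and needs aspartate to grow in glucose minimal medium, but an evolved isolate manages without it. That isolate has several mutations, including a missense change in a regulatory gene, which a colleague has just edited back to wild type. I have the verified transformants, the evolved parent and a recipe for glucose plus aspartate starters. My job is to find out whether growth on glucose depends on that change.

Above all, I need to get glucose out of the starters. Aspartate lets the edited cells grow, but that does not make the medium neutral. They still carry their other adaptations, and if damaging the regulator is enough to improve growth on glucose, many different mutations could do it. Such a cell could multiply before the assay began. Washing would leave its descendants in my inoculum, and I would call a necessary mutation dispensable.

I need a substrate that feeds the same side of the block by another route, so galactose plus aspartate is a candidate, provided this background uses galactose. The support for such swaps is narrow and comes from bacteria, and galactose might reward the same bypass. I will therefore try candidate media side by side, keeping the one that grows both strains, preserves the parent's phenotype and gives the least escape.

Then I will work in this order.

1. I will restreak on the chosen medium and keep passages few. YPD contains glucose, so it is out for plates and stocks too.
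2. I will start about eight precultures from separate verified colonies, and grow the parent in the same medium. Wells filled from one tube would share its suppressors.
3. I will wash three times in medium without carbon or aspartate, then inoculate glucose medium at OD600 0.01. Wells with aspartate will confirm viability.
4. I will read growth for at least five days and plot every culture, since a mean conceals escape.
5. From anything that grows, I will sequence the entire gene, because a suppressor may lie far from the edited codon. If it is unchanged, I will retest isolates and sequence their genomes.

Viable but flat revertants beside a consistently growing parent would support necessity. Scattered lags and rates would suggest suppressors, while uniform growth with no new mutations would suggest that the change is dispensable.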